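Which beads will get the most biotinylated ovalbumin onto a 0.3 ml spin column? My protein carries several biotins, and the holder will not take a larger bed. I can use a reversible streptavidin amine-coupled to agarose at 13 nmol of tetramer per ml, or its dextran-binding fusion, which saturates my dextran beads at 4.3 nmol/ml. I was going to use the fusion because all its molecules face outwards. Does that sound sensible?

Take the agarose. With a fixed bed, rank resins by ligand density multiplied by targets bound per ligand. Orientation improves only the second factor, and your fusion has already filled its beads at a third of the density.

Allow roughly one target per coupled tetramer and 1.5 per oriented tetramer. That predicts 13 nmol/ml on agarose against about 6.5 on dextran, so ordinary coupling should hold twice as much. These factors are provisional, especially with brief spins, so overload a column of each at your real contact time and compare input minus flow-through and washes.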